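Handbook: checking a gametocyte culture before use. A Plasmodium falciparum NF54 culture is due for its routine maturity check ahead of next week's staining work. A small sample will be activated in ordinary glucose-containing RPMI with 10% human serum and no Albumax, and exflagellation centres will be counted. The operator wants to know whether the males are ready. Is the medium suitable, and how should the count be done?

The medium is suitable. Serum needs special attention when an experiment varies glucose. At 10%, it brings in an estimated 500 µM glucose and conceals the requirement, while omitting it from Albumax-free medium makes NF54 exflagellation unreliable even with glucose added. Such experiments use 0.1% serum for washing and activation.

This check asks only whether the males are mature, and its RPMI already contains glucose. The extra sugar from serum hides nothing of interest, and 10% serum supports the full response that you want to see.

1. Set up the microscope, counting chamber and timer before collecting cells. Cooling can start activation, so a delay afterwards makes the timing uncertain.
2. Gently resuspend the culture and take a small sample into a warm tube. Mixing makes the sample representative. Return the flask promptly to 37 °C to protect the remaining gametocytes.
3. Pellet the sample briefly while keeping it warm, and remove the spent medium. Repeated washes are unnecessary because there is no need to clear glucose.
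4. Resuspend in room-temperature RPMI containing 10% human serum and 100 µM xanthurenic acid. The temperature drop and the xanthurenic acid trigger gamete formation, so start the timer now.
5. Load the chamber at the lab's usual cell density and let the cells settle. An even layer makes the centres easier to distinguish.
6. Count exflagellation centres at 20 minutes over a fixed area. Consistent timing and area allow comparison with other checks. Score active centres only, since rounding alone does not show that a male can release gametes.
7. Record the count with the culture's age and cell density, so that a dilute sample is not mistaken for an immature one.

Keep the customary 10% serum, and release the culture for staining if it meets the lab's normal maturity threshold.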